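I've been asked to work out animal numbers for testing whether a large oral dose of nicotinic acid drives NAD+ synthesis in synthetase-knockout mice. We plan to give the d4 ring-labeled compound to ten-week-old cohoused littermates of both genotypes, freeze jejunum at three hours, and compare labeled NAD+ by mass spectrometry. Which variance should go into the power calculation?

Differences in gut flora come to mind first, but cohousing littermates should keep those small.

What bothers me is that the endpoint demands two things: product must be made, and particular atoms must arrive in it. Any test with a second condition scores real activity as zero when only that condition fails. A phage can multiply in a bacterium yet form no visible plaque, because plaques also require spread through agar.

My second condition is ring retention, and these knockouts can raise intestinal NAD+ without it. More mice would only make me more confident in a false negative.

The probable reason is BST1, which can swap the labeled base of nicotinic acid riboside for endogenous nicotinamide. The resulting nicotinamide riboside becomes unlabeled NAD+ without the synthetase. So I'll add vehicle groups for both genotypes and use the variance of total NAD+ per tissue mass. I'll quantify M+0 through M+4 absolutely, calculate dosed minus vehicle for unlabeled and total NAD+ with confidence intervals, and use the labeling of NAD+ and both ribosides to assess the route.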